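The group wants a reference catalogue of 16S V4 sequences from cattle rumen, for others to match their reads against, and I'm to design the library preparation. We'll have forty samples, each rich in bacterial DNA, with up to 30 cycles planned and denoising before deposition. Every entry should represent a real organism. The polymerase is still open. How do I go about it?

Kit contamination is the familiar fear, but this much bacterial DNA should swamp it.

My instinct is to shop by the accuracy rating, yet there are two ways to get a false sequence and it measures only one. Tools can rank quite differently on the other, and whichever error resists cleanup ends up published.

For me, that's chimeras, made when a half-finished strand continues on a relative's template. Denoising deals with most wrong bases, whereas callers let many hybrids through. I'd be depositing fictitious organisms.

So I can't infer chimera formation from fidelity. At 30 cycles, AccuPrime's starting expectation is about 1%, against 8% for the more accurate Q5 or Phusion, albeit on thin evidence.

I'll shortlist AccuPrime and KAPA HiFi, watching KAPA for low yield and primer dimers. Both will amplify a mock community and rumen extracts at 20, 25 and 30 cycles. I'll count mock chimeras against the known sequences, check denoised errors, and adopt the cleaner enzyme at the lowest cycle number giving enough product.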